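Certain PCR primers have one job, which is to tell you which species of the diatom Pseudo-nitzschia live in a water sample. Take them to the Arctic, and they also amplify a cold-water diatom of another genus. Its product has a plausible size, so your list gains a species.

Now consider CD4. In mice, you can use it to pull out T cells and leave B cells behind. In rat spleen, most marginal zone B cells carry it, so you should expect to throw many away. Both tools were called specific before they met these neighbours.

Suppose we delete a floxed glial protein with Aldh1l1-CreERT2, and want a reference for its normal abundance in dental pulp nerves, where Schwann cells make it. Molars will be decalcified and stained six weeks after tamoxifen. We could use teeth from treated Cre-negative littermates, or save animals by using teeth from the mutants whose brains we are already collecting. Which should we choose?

The second option carries a reputation into unfamiliar tissue, where other cells may answer to the same marker. Our promoter is the primer or the antibody, and Schwann cells are the possible bystanders. As with CD4 removal, we would damage what we meant to keep, and our reference would read too low.

Choose the littermates. This so-called astrocyte driver can significantly reduce a floxed protein in tongue nerves, where Aldh1l1 is detected in S100-positive Schwann cells. Whether pulp follows suit is something you must check. Co-stain it for Aldh1l1 and S100, outline nerves independently of your protein, and compare the genotypes, averaging within each mouse.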